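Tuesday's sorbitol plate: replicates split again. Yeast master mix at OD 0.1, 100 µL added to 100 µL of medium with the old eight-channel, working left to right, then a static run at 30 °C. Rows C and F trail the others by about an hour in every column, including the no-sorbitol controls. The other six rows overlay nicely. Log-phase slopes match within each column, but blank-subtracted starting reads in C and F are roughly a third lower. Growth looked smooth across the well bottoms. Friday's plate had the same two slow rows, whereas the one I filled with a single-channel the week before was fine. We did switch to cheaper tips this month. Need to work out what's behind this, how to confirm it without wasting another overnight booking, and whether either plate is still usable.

The eight-channel is almost certainly underdelivering on the channels serving C and F. A third less inoculum costs about 0.6 doublings, or an hour at a 100 minute doubling time, which matches your delay. The same rows failing twice points to worn seals or nozzles, though the cheaper tips may be exposing a marginal fit.

You can confirm it in about 20 minutes:

1. Aspirate 100 µL of water and hold the pipette upright for 30 seconds, watching for low levels or drips.
2. Dispense dye into three columns with each tip brand and read the absorbance, or weigh each channel's delivery, expecting 100 mg of water.
3. Repeat with the pipette turned around, offset by one row. Simply reversing it swaps C and F, which would hide a fault that follows the channels.

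If only the cheap tips fail, go back to the old ones. If both fail, have the seals replaced and use the single-channel meanwhile, remixing the yeast regularly.

Both plates are usable for growth rates, since the slopes agree. Exclude C and F from lag, time to threshold, area under the curve and endpoint comparisons, and record why. Those wells may also have had somewhat higher sorbitol concentrations because less inoculum diluted the medium, so the cleanest final analysis uses the six good rows throughout.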